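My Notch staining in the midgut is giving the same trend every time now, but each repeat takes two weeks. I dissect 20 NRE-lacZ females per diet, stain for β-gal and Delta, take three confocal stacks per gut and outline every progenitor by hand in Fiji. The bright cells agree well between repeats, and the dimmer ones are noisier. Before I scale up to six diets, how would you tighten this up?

I'd automate the outlining and stop trying to quantify the dim cells with this reporter. If they're Delta+, they're stem cells, whose weak Notch activity NRE-lacZ misses, so their noise is mostly background. Report the fraction of progenitors that are β-gal+ and the median intensity of those positives, setting the threshold from a no-lacZ control. If you need stem cell activity too, pilot E(spl)mβ-lacZ before scaling up, measuring Delta+ cells without a threshold and checking that Notch RNAi removes their faint signal.

Segment nuclei on DAPI with Cellpose or StarDist, exclude enterocytes by size, and classify the rest by Delta and, with NRE-lacZ only, β-gal. Check this against your hand outlines from each diet, then lock the settings. If it struggles, clicking cells and measuring a small fixed circle is still much faster than tracing.

Treat each gut as one value, and subsample your existing data to see how many you need. You may find that 10 to 12 per diet is enough. Run all six diets in each of three independent batches, starting a few days apart so the waiting overlaps, and include batch in the analysis. If that's too much dissecting, split the diets and include your reference diet every time.

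Keep age, mating status, gut region and imaging settings fixed, and blind the filenames. Since diet changes gut size, express cell counts per total nuclei rather than per field.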